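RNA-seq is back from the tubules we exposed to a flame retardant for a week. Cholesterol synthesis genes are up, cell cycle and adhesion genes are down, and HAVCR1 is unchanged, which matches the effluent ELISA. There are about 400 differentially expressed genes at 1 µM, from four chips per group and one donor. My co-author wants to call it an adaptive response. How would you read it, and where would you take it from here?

I wouldn't call it adaptive until you've measured cell death directly. KIM-1 must be expressed and shed, and can stay flat while cells die, even when a positive control raises it. The pattern suggests SREBP2 activation with reduced proliferation, possibly from disrupted cholesterol synthesis or trafficking. I'd write "altered sterol gene expression without KIM-1 induction, injury undetermined" and test it in this order.

1. Check that no batch or outlier chip drives the result, and look for p53, oxidative stress and ER stress signatures.
2. Count live and dead cells in week-long chip exposures (calcein AM, ethidium homodimer-1, Hoechst), with vehicle and positive controls. Measure cell number, EdU, adhesion, barrier function and albumin uptake. Add filipin staining, with U18666A as a positive control for lysosomal cholesterol trapping. If that is negative, measure sterol precursors.
3. Repeat at 0.1 to 10 µM in two more donors, with a week's washout, measuring inlet, effluent and lysate concentrations because chips can absorb flame retardants.

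Preserved viability, function and recovery at confirmed exposure would support your co-author, while excess death or persistent deficits would indicate toxicity.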